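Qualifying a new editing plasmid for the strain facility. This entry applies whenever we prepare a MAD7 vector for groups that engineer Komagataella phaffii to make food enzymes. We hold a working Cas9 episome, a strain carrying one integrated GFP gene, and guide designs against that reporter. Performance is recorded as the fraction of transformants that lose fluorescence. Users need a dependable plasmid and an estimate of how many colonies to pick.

1. Fuse the K. phaffii Set7 nuclear localization signal to the C terminus of MAD7, removing the intervening stop codon. Do not inherit SV40 from the Cas9 episome, because with MAD7 it generally gives few or no edits.
2. Synthesize an exact human-codon sequence already validated with Set7, and forbid reoptimization. Synonymous versions range from mediocre to excellent, so "human optimized" is an inadequate specification. Without such a sequence, build several side by side.
3. Log gene and signal as a pair, and requalify if either changes. Set7 does not suit every gene, and host-codon MAD7 may work only with SV40.
4. Count transformants beside an empty vector, since a shortage can indicate toxicity.
5. Score 40–70 random colonies and sequence several dark ones. Support for this design comes from few targets and one vector system, so we need our own rate.
6. Report the edited fraction p. Picking n colonies finds a mutant with probability 1 − (1 − p)^n. Advise users to try several guides, because their genes may be much harder than GFP.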